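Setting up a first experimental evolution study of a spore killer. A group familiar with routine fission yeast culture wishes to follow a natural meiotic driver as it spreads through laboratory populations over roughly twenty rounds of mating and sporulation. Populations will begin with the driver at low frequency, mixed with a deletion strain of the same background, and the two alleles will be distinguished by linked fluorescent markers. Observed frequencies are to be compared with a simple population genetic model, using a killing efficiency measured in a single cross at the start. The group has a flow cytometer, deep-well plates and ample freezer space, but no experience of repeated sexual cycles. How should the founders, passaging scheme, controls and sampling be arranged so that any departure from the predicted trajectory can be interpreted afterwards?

Run replicate driver populations alongside marker-only controls, measure outcrossing and fitness separately, and freeze every round. Departures are most likely to come from nonrandom mating, marker or driver costs, and unmated cells surviving passage.

Model the design first. With random mating, the next frequency is p/[1 - kp(1 - p)], where k is the fraction of susceptible spores killed in heterozygotes. Spread is very slow when the driver is rare, so start at 10 to 20%, with additional populations at 50%.

- Use sequenced, isogenic heterothallic founders, with each allele in both mating types. Homothallic cells often mate with their siblings, which slows drive. Place the markers at the driver locus so that recombination cannot uncouple them. For a wtf driver, Sanger-sequence its closest paralogs, especially antidote-only ones, from unique flanks in every founder. Gene conversion during ordinary crosses can turn one into a suppressor, which short reads may miss. Replace any founder with a newly copied driver tract.
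- Run about six populations per starting frequency, half with colours swapped. Include mixtures in which both colours lack the driver, and in which both carry it, to measure marker effects and drift. Interspersed blank wells reveal contamination.
- Measure k in at least three crosses under the actual passaging conditions. Compete the founders through vegetative growth alone to estimate growth costs.
- For each round, spot well-mixed cells on sporulation agar for three days at 25°C, treat with glusulase and 30% ethanol, then regrow in rich medium for a fixed 24 to 48 hours. Transfer at least 10,000 viable spores, checked by plating. Allow a week per round.
- Count at least 10,000 regrown singlets each round, with single-colour standards, and freeze a sample in glycerol. Record mating efficiency, mating type ratio and double-positive or dark cells, which can signal diploids or marker loss.

Pilot two or three rounds, confirming that unmated cells do not survive the spore treatment. Build prediction intervals that include uncertainty in k and bottleneck size.

Afterwards, a consistent shortfall from round one suggests inbreeding, carryover or cost, while a colour-dependent one implicates the markers. A late change in individual populations suggests evolution, which can be tested by crossing frozen isolates to the ancestors and remeasuring killing. If killing has weakened, resequence the driver and those paralogs. How often such suppressors arise is unknown, and sequence only identifies candidates, so confirm by crossing with and without the changed locus.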